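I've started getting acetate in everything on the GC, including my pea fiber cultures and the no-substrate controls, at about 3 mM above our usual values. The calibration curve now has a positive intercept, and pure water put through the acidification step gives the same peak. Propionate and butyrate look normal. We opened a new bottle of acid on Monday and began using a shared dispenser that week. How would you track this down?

The new acid or the shared dispenser is almost certainly adding the acetate. The peak in acidified water rules out the cultures, and a fixed addition to every vial explains the intercept. I'd slightly favor the dispenser, since it may have been used for acetic acid or acetate buffer.

Run these in duplicate, using fresh vials and your usual volumes, before injecting any samples:

- Inject plain water first. A peak here points to the water, vials or GC.
- Add old acid, or a different lot, to water with a clean pipette. This is your clean reference.
- Add new acid, taken directly from its bottle with a clean pipette. A peak appearing here implicates the bottle.
- Add the clean reference acid through the dispenser. A peak appearing only here implicates the dispenser.

If the dispenser has been mounted on the new bottle, it may have contaminated it, so test an unopened bottle of that lot before blaming the supplier. Leave out any internal standard at first, then test it separately.

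Replace contaminated acid and everything made from it, and use a dedicated dispenser or disposable tips. If every acid gives a peak but plain water doesn't, acid may be releasing acetate deposited in the inlet. That peak usually shrinks over repeated injections. Change the liner and septum, refresh the syringe washes, and trim the column if it persists.

Once the blank is clean, make fresh standards and check that the intercept is near zero and an older retained sample gives its previous value. Keep an acidified water blank in every batch.

Your recent data are probably recoverable. A constant offset cancels when you subtract no-substrate controls from the same batch, although absolute acetate and SCFA ratios will be wrong. Check how the curve was applied before subtracting 3 mM: if the standards received the same acid, fitting the intercept should already remove it. Samples still reading high suggest an older curve, a fit forced through zero, or a different acid proportion. Rerun key samples from unacidified frozen aliquots.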